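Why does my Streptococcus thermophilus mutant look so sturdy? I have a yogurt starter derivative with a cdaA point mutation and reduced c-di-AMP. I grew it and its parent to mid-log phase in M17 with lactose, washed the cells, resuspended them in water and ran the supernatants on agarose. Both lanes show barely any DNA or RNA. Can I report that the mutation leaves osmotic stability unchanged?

Harvesting straight from M17 is the usual routine, but it can hide fragility. Low-c-di-AMP Lactococcus lactis can withstand water after growth in glucose-M17, heart infusion or salted broth, yet burst after growth in unsalted glucose-yeast extract (GY). Washing does not erase the protection, probably because growth sets the cells' internal pressure.

Keep M17 for starters and change the last culture. GY contains 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter. Check that your strains grow on glucose, and substitute lactose if needed. Dilute each starter 1:100 into this broth and, alongside it, into M17. Add a mutant culture in GY with 0.2 M NaCl purely as a rescue control. Harvest at an OD600 near 0.5 and repeat your water treatment.

Strong mutant bands appearing only after unsalted growth would mean that M17 concealed the defect. If all lanes stay blank, examine the washes for early lysis and try another medium. The lactococcal evidence is qualitative and may not transfer, so treat this as a pilot.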